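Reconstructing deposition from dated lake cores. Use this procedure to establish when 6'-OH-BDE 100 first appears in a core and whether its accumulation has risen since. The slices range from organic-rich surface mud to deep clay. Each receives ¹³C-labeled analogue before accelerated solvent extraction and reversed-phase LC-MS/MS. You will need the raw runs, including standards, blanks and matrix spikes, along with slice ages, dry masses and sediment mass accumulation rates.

1. Review the integration before plotting anything. Extraction enhances conversion of analyte and label into an unidentified OH-pentaBDE eluting just ahead of them. Ignoring it can erase weak, deep detections and make first appearance look too recent.
2. Establish the pair's spacing from an extracted spike and a standard, then follow it in each slice's labeled trace, because retention changes with matrix.
3. Inspect both native positions, even where the parent is missing. Demand a labeled match and confirmation transition to keep other isomers out.
4. Sum parent and product per channel in every run to recapture converted signal. Set R = native sum/labeled sum.
5. Regress the standards' R on concentration ratio for slope a and intercept b. Concentration is [(R − b)/a] × label mass/dry mass. Multiply ng/g by g/cm²/year to obtain flux.
6. Mark any onset date resting solely on product, and investigate product shares that differ between channels, since an isomer could coelute.
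7. Show recoveries beside the profile. Similar peak responses remain unproven, and fluxes may be little more than half their true size, so check spikes in both mud and clay before claiming a trend.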